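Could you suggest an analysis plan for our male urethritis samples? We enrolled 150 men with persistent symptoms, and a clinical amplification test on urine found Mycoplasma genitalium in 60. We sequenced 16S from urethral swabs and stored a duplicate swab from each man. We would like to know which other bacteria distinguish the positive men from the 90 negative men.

Settle who is infected before comparing communities.

1. Make sure your database assigns M. genitalium, then look for it in all 150 libraries. Keep any reads in negative men. The urine assay's superior detection limit applies only to what was in the urine.
2. Calculate the infected proportion of negatives as p(1−Se)/[p(1−Se)+(1−p)Sp]. Your prevalence p is about 0.4. Assuming specificity Sp near 1 and clinical sensitivity Se of 0.90 to 0.95, about three to six men were missed.
3. For negatives with reads, extract the duplicate swab separately and run specific qPCR in replicate. Include blanks and men negative both ways, who should amplify much less often. Also check whether reads occur in sequencing blanks or cluster beside high-burden wells.
4. Count confirmed men as infected, and repeat your comparison under the urine labels as a sensitivity analysis.
5. Leave all 60 positives in place. Expect 16S to overlook most infections with this organism, so it will recover only some diagnostic misses.

Such reads often seem to be real for chlamydia in high-prevalence groups, but that evidence is slim and may not transfer. Your qPCR must decide.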